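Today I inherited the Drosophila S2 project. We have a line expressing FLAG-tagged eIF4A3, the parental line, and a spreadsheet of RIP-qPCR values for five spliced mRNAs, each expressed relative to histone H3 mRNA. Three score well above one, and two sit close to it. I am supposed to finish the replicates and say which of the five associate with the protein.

Intronless RNAs can be bound by exon junction complex subunits. In human cells, eIF4A3 and Casc3 crosslink to them above control, though less than to spliced RNAs. My two low scorers might therefore be bound just as much as H3. If H3 were threefold above background, every score would understate enrichment about threefold.

What I need is the parental line, precipitated in parallel with the same amount of anti-FLAG. For each primer pair and line, I'll calculate percent input as 100 × f × 2^(Cq_input − Cq_IP), with f being input volume over IP lysate volume. Tagged recovery over parental recovery gives enrichment, which I'll analyze as logs across replicates. H3 joins the test transcripts, along with a second intronless message and no-RT wells. The old column gets relabeled as preference for spliced RNA.

I can't assume flies behave like human cells, and some labs see intronless transcripts come up blank in qualitative RIP. H3 could be fine. I'll believe that if it sits near parental recovery and doesn't drop after verified eIF4A3 RNAi.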